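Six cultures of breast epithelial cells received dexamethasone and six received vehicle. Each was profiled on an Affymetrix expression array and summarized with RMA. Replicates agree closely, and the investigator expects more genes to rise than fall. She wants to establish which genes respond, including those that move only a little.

Write an observed log2 value as x = t + d(t) + e, where t is true expression, e is noise, and d is the array's smooth distortion remaining after RMA.

For an unchanged gene, subtracting group means cancels t but leaves the difference in d. With tight replicates, that remainder becomes significant and can explain most modest hits. It appears as a bend when group differences are plotted against average intensity, so draw that plot first.

Estimating d requires unchanged genes, since fitting everything would absorb one-sided regulation. A smooth, increasing distortion preserves order, so stable ranks identify candidates. Responders displace their neighbors' ranks, so selection must be iterative. From N noncontrol probe sets, remove the (N − 5000)/4 with greatest rank variance across arrays, four times, re-ranking between rounds.

For the survivors, the across-array mean r, trimmed 25% per tail, provides a common baseline. Thus M = x − r is approximately relative distortion plus noise. Lowess against A = (x + r)/2, with span 0.25, averages out the noise, giving each array's f(A). Therefore, test x − f(A) for all genes.

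The argument requires plentiful unchanged genes throughout the intensity range.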